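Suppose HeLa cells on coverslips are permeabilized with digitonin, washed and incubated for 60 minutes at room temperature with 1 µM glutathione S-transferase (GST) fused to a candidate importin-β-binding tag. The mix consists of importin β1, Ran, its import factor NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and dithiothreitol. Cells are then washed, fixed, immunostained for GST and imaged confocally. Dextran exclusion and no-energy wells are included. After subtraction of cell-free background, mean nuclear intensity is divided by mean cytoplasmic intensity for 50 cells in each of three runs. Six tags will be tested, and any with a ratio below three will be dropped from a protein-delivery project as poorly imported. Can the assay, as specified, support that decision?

The first requirement is that the mix supports import. Tags that bind importin β directly need no importin α. Ran, NTF2 and energy are supplied, while RCC1 on chromatin and RanGAP at the pores remain after digitonin treatment, so the Ran cycle should operate. Passive entry should be slow because GST forms a dimer of over 50 kDa, and the dextran and no-energy wells cover damaged nuclei and energy-independent accumulation.

The next requirement is that the ratio tracks import. In an intact cell, cytoplasmic intensity represents cargo that has not entered the nucleus. Here, the cytoplasmic space is open to the incubation mix, and free cargo is washed away before fixation. The denominator therefore consists of cargo stuck to residual structures, plus autofluorescence and nonspecific antibody staining. Subtracting cell-free background removes none of these.

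This might be tolerable if the residue were equal for all tags. However, importin-β-binding sequences are often basic and can differ considerably in their binding to RNA, membranes and cytoskeleton. For illustration, a well-imported but sticky tag with nuclear intensity 1,000 and cytoplasmic intensity 500 scores two and is dropped. A weakly imported tag with intensities of 100 and 10 scores ten and is kept. More cells cannot remove this bias, and the no-energy wells do not enter the stated cutoff.

The assay as specified therefore cannot support dropping tags at a ratio below three. The import reaction can stay, but tags should be ranked by mean intensity inside the nucleus, excluding the rim, minus that in each tag's own no-energy wells, using identical staining and imaging settings. A known importin β cargo, such as GST fused to the importin-β-binding domain of importin α, should be included in each run, with the rejection threshold set relative to its energy-dependent nuclear signal.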